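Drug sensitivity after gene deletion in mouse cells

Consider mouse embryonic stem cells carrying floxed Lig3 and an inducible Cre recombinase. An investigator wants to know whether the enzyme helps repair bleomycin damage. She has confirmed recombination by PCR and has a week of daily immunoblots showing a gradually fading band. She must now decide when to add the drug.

A result taken when the band finally disappears could mistake dying cells for repair-deficient ones. In chicken DT40 cells, ligation is largely lost within three days of induced deletion, while the band lingers. Choose the day by function instead. Incubate daily whole-cell extracts with cohesive-ended linear plasmid, quantify the fraction joined on gels, and treat once joining reaches its minimum, before apoptosis rises. In DT40, this reaction chiefly measures LIG3, even though LIG1 and LIG4 repair breaks in intact cells. Findings elsewhere vary, so establish the mouse timing and test specificity with ligase-deficient extracts.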